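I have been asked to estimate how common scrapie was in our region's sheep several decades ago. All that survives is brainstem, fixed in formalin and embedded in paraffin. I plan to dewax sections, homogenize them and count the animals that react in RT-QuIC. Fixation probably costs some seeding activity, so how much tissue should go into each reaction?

In at least one assay of paraffin-embedded human brain, cases amplify at 10⁻² to 10⁻³ tissue, but so do some negatives. Sheep may differ, so I need to check before counting every signal. Excluding carry-over comes first: I'll deface each block with a new blade, sample with another, and recut suspect samples likewise. Then I'll titrate known positives and dozens of matched negative sheep from 10⁻² to 10⁻⁸. My first candidate is 10⁻⁴, though it can miss weak cases. I'll survey at whichever dilution separates those groups best.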